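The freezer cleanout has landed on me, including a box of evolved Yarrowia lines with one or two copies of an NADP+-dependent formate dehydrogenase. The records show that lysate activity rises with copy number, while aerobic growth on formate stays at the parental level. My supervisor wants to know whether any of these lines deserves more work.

Anyone's first instinct would be to discard them, since more enzyme bought no more cells. Yet each copy could bring both useful NADPH and extra oxidative injury, with formate already hindering respiration. Flat growth can't distinguish that balance from a useless enzyme.

What would separate them? I should relieve the injury and see whether an advantage appears. I'll passage three clones per genotype in flasks containing either 10 mg/L butylated hydroxytoluene or just its solvent. The parent needs both treatments too, or I could mistake ordinary stress relief for success.

For each copy number, I'll divide its biomass relative to the parent under protection by the same figure without protection. A line earns more work if that exceeds one, allowing for log-scale uncertainty, and it outgrows the protected parent.

Published experience is thin and inconsistent, so I'll also stain for reactive oxygen species, adding glycerol if cells are scarce. I'll confirm any winner by priming its defenses with 10 µM menadione for six hours. The box stays until then.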